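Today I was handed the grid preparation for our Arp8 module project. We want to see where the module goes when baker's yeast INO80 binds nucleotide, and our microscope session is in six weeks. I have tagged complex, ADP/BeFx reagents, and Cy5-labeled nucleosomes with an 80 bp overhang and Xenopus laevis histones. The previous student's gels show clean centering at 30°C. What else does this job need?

The enzyme is from yeast, but the histones are from frog. That pairing gives clean centering at only a few percent of the matched speed, and it tends to look the same with or without analog. I could spend the whole session missing the change we want.

I will rebuild the octamer with yeast H2A, H2B and H3. Changing just the dimer or just H3 would leave it several times too slow. Frog H4 can stay, since it makes little difference.

Before freezing, I will compare old and new nucleosomes on our DNA at 10°C, each at 10 nM with 40 nM INO80. I will extract k from y = p + (y0 − p)exp(−kt), where the centered fraction runs from y0 to p.

Then I will collect both nucleotide conditions on the new substrate, classify them together, and trace the particles back. Good particles without Arp8 density stay in, because they may be activated. I will check their lobes and DNA unwrapping, remembering that missing density is only indirect evidence of movement.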